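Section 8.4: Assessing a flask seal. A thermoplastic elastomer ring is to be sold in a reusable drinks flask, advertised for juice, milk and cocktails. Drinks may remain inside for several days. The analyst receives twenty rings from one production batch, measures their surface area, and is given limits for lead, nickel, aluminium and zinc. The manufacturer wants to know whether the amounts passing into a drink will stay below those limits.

Two extractions are required. Immerse some rings in 3% acetic acid and others in 50% ethanol, allowing 2 mL per cm² and ten days at 40 °C. Measure both extracts against their own blanks, and let the greater value for each metal decide compliance. Although acid usually removes more zinc and aluminium, ethanol may remove enough lead or nickel to overturn a comfortable pass. One result cannot predict the other. Since agreement between ethanol and real milk remains uncertain, important failures should be confirmed in the drink concerned.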